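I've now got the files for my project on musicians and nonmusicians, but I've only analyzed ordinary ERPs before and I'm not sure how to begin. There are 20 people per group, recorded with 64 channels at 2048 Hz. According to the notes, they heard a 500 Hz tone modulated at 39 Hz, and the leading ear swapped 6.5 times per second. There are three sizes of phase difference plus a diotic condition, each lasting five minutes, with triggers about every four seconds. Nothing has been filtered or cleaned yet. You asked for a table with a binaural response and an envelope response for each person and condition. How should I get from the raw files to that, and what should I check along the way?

Average the epochs as you would for an ERP, then take an FFT of the average. The binaural response is at 6.5 Hz and the envelope response is at 39 Hz. Work through one person in MNE-Python or EEGLAB before scripting the rest.

1. Confirm the exact rates and trigger spacing from the stimulus files and event markers. Triggers must fall at the same point in the stimulus cycle, or averaging will cancel the responses.
2. Filter the continuous data from 1 to 100 Hz, interpolate bad channels and use an average reference. Remove blinks with ICA if they are frequent.
3. Cut epochs containing whole cycles of both rates. If the notes are exact, four seconds (8192 samples) holds 26 switches and 156 modulation cycles, giving about 75 epochs per condition.
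4. Drop the first epoch and reject those exceeding roughly ±100 µV. Check that both groups retain similar numbers.
5. Average, then take the FFT without tapering or zero padding. Multiply the magnitude by two and divide by the sample count to get amplitude.
6. Read both amplitudes from a cluster chosen in advance, such as Fz, FCz and Cz. Expect tenths of a microvolt and a broadly frontocentral scalp map.
7. Estimate noise from about five bins on either side, and test detection with Hotelling's T² on the complex Fourier values across epochs.
8. Export 160 rows containing person, group, condition, epoch count, and the amplitude, noise and p value for each response. Keep nonsignificant amplitudes, since dropping them biases group means.

The diotic condition is your best check, as it should show a clear 39 Hz peak and only noise at 6.5 Hz. If 39 Hz is missing or smeared, recheck the timing first.

Note that 39 Hz is also the sixth harmonic of 6.5 Hz, so switching responses may modestly inflate the envelope amplitude. Check the neighboring harmonics at 32.5 and 45.5 Hz. If they appear only with switching and are similar in size to the 39 Hz difference between conditions, overlap could explain that difference. Don't subtract their amplitudes, because the sum depends on phase. Keep all the values in the table, but use the diotic condition for your cleanest group comparison of envelope responses.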